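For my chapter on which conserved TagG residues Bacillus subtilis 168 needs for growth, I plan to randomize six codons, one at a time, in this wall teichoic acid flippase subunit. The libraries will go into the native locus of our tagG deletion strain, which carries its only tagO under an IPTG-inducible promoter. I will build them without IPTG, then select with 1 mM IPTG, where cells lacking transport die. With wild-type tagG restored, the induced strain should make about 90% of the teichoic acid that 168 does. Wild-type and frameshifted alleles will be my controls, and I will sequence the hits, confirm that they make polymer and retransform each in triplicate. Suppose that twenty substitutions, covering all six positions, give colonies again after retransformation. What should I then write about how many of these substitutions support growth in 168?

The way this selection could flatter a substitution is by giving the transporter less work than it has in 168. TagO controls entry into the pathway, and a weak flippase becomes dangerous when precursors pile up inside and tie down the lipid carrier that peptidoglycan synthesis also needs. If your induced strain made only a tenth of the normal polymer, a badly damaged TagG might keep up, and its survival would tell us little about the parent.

Your expected 90% sounds reassuring, but which transporter does it describe? It applies to wild-type TagG, whereas a mutant might form colonies while exporting only a fraction as much. Your selection accepts anything above the survival limit, and changes to conserved residues could leave many hits only just above it. We also cannot read the extra burden in 168 from the missing 10%, because the amount of polymer in the wall need not rise in proportion to TagO activity. Retransformation repeats the same potentially forgiving conditions, so it cannot settle this.

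Report the twenty as substitutions that rescue the inducible tagO strain, and say that how many work in 168 remains undetermined and could be a minority.

Before claiming more, test all twenty with tagO under its own promoter. Introduce each at the native tagG locus while an inducible wild-type copy elsewhere protects against selecting suppressors, then withdraw the inducer and plate serial dilutions. Count an allele as sufficient only if the cells still grow and make polymer once that extra copy is removed.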